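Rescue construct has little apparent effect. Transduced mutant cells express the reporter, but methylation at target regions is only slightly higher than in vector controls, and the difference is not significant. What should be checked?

Check first that the cells make full-length protein, since reporter expression doesn't guarantee it. Blot sorted cells alongside wild type, and sequence the plasmid, confirming that it encodes an active isoform. If expression is low, sort brighter cells or change the promoter.

Next, consider timing and purity. Remethylation can take weeks, while negative or silenced cells dilute the signal. Compare freshly sorted positives at days 7, 14 and 21, using at least three biological replicates. Include wild type to show how much methylation there is to restore.

Compare vector controls with uncultured mutant cells too. Mouse marrow retaining DNMT3A activity can partly remethylate in cytokine culture alone, leaving a smaller difference that needs more replicates.

If protein is plentiful but methylation stays flat, a tag may be interfering, or the targets may need another isoform or an earlier developmental state. Try untagged protein in less differentiated cells, alongside a catalytically dead control.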